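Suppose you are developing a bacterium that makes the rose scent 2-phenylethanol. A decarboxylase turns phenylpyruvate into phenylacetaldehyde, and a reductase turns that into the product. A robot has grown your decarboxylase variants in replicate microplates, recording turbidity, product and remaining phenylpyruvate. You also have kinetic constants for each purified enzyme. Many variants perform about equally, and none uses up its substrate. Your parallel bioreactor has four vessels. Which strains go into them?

Most of you will want the quickest enzymes. But think about what this enzyme hands to the next one. An aldehyde attacks proteins, and the cell is safe only while removal keeps pace with formation. In a microplate, flux may be low enough for that to hold. In a well-fed reactor, a quick decarboxylase may overwhelm the reductase, and the injured cells then leave substrate behind. From the substrate reading alone, you cannot tell an enzyme that is too slow from one that is too fast.

So we use the vessels to explore activity. First, treat the plates as a pass or fail test. A variant passes if it grows normally and its titer is about that of wild type, given the variation between wells. Leftover substrate costs it nothing.

Second, work out each passing variant's rate, kcat times S divided by the sum of Km and S, relative to wild type. You don't know the internal substrate concentration S, so try several reasonable values and look at kcat/Km as well.

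Third, and this matters most, reserve a vessel for the slowest variant that passed. It has kept up production with much less activity, and it may spare the cells when flux rises. The other vessels get wild type, the best plate producer, and whichever variant fills the largest hole in your activity range.

Fourth, sample product, substrate and biomass throughout, with aldehyde if you can assay it. Should slower strains grow and convert better, suspect overload, and test that by turning down expression of a faster enzyme.

Finally, repeat the winner and challenge it in fed-batch before any more mutagenesis. If it stalls, look at the reductase and its cofactor.

This advice rests on little direct evidence, and slow enzymes will not always win. When the intermediate is harmless, or extra expression raises reactor titer without hurting growth, choose speed.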